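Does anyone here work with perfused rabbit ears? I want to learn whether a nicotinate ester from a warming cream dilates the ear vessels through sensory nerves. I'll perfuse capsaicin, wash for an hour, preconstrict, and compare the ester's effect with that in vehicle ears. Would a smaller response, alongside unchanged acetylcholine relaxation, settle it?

Not by itself. In some vessels, capsaicin-released CGRP suppresses endothelial nitric oxide (NO), and a prostanoid disguises this by sustaining acetylcholine relaxation. Whether ears do this is unknown, so test their NO separately.

Keep 10 µM indomethacin present, starting 15 minutes beforehand. Constrict with 70 mM KCl replacing equimolar sodium, then give 100 nM acetylcholine for one minute, at your ester's time point. Compare percentage relaxation with time-matched vehicle ears. If it's preserved, go ahead. If it's lower, call the dilation capsaicin-sensitive and confirm nerve involvement without capsaicin.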